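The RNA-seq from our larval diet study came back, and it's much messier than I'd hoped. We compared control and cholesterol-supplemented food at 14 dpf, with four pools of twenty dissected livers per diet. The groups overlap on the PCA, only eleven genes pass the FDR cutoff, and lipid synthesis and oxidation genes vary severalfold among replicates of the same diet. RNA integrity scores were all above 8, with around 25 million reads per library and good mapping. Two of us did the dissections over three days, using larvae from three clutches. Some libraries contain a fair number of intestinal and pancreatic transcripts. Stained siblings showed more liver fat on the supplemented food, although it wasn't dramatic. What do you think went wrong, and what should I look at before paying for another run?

Most likely, a modest diet effect was swamped by variation in sampling. Lipid genes swing severalfold with time since feeding and time of day, so that's my first suspect, followed by gut and pancreas carryover, then clutch or dissector effects. Your RNA quality and depth are fine, and deeper sequencing is unlikely to help.

Recolor the PCA by day, collection time, clutch and dissector. Score each library for intestinal markers (fabp2), pancreatic markers (prss1) and liver markers (fabp10a), then check pck1 and per1b for feeding and clock differences. Whichever tracks the leading components is your best lead. Refit with that one covariate, or two at most, and try ranked gene set testing. Cholesterol synthesis genes such as hmgcra and hmgcs1 should fall if the diet took effect. If diet coincides with day or clutch, no model can separate them.

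Before resequencing, confirm a stronger phenotype by staining. Fatty liver in cholesterol-fed larvae becomes more consistent over about two days without food, so compare overnight and 48-hour fasts on both diets, then feed longer if necessary. Fasting itself shifts lipid genes, so the longer fast may not sharpen expression differences. Give all larvae the same fast, dissect within the same two-hour window and alternate diets, with each person handling both. Aim for six pools per diet from separate tanks, paired by clutch.

Collect spare pools and screen them by qPCR for contamination and the cholesterol response before making libraries. If clean dissection remains difficult, a fluorescent liver reporter makes trimming much easier.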